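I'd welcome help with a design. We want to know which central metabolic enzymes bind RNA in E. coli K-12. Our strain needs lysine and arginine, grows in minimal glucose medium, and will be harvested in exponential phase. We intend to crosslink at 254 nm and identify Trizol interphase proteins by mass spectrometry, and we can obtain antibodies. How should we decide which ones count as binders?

You will be inferring a molecule's state from the fact that it stayed behind. Anything staying for another reason adds to the answer, especially if your treatment encourages it and your control doesn't. Exercise physiologists meet this when they treat all drink not passed as urine as rehydration. Rich milk drinks look better than they are, because unabsorbed carbohydrate keeps water in the gut.

Free protein at the interphase is your gut water. In human cell work, irradiated samples carry more of it, so even strong enrichment over a separately extracted control doesn't demonstrate binding. I can only suspect this in bacteria, but it could turn your abundant enzymes into false discoveries.

Grow one culture with heavy lysine and arginine and one with light. Irradiate one, then mix equal amounts before lysis, so that free protein from both experiences the same extraction. If you also extract some unmixed cells, higher enrichment there would reveal the bias. Rank candidates by abundance and pooled ratio, distrusting those below threefold.

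Then, before adding protease, split the purified material equally, treat half with RNase, and immunoblot both, staining for RNA to confirm digestion. Crosslinked RNA holds protein back in the gel, so count an enzyme as a binder only when RNase increases its band at the expected mass.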